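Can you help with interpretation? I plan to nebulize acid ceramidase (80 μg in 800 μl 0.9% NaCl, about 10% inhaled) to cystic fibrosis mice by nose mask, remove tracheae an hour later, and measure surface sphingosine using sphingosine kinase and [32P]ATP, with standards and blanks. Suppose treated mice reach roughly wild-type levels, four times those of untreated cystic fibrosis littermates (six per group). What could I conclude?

Let's put the dose on the board: 10% means about 8 μg of enzyme in 80 μl of saline. If roughly 1% of that lands in the trachea, we have 80 ng, or 1 to 2 pmol of enzyme, in under a microlitre.

Could the saline explain the rise, given that our comparison mice are untreated? It could briefly hydrate the surface and move mucus, but it is isotonic, supplies no lipid, and is absorbed or cleared over the following hour. It would need to multiply sphingosine severalfold to change our reading, and a small shift is much more plausible. A saline-only group would document that.

Could the enzyme work fast enough above its acidic optimum? Even at a rough, deliberately low rate of one turnover per minute, we would get around 100 pmol in an hour. That is substantial for a surface of only a few tens of square millimetres, and ceramide accumulated in cystic fibrosis epithelium provides substrate. Because ceramide is generally much more abundant than sphingosine, converting a modest fraction could give a fourfold rise.

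We could reasonably conclude that inhaled acid ceramidase restores tracheal surface sphingosine to about wild-type levels at one hour, most likely by hydrolysing accessible ceramide. How long that lasts, whether it extends to smaller airways and whether it protects against infection would each need their own measurement.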